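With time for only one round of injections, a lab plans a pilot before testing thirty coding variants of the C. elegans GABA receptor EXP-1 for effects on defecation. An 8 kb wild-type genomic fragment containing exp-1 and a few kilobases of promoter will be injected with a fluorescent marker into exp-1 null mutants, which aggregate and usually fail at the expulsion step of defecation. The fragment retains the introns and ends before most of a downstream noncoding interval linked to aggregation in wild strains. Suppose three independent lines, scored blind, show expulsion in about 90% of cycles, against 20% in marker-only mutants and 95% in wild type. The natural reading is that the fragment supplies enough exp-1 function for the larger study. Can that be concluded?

The fragment raises expulsion from 20% to 90%, against a wild-type value of 95%. It therefore recovers 70 of the 75 missing percentage points, or about 93% of the defect. What needs checking is whether anything other than exp-1 function could produce that recovery, and whether the larger study needs anything the fragment lacks.

The marker cannot explain it, because marker-only mutants remain defective. Blind scoring deals with observer bias, and agreement among three independent lines makes a peculiarity of one array implausible. Injected DNA usually forms extrachromosomal arrays that are lost from some cells, but such mosaicism would weaken rescue. At 90% expulsion, enough of the relevant enteric muscle evidently expresses the receptor.

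The omitted downstream interval could regulate expression in cells that influence aggregation, so the rescued animals might still aggregate. However, the variants are to be tested for defecation, and that is the behaviour the pilot measures directly. Whatever the missing sequence contributes, this construct restores expulsion without it. All thirty coding variants would also share the same promoter, introns and downstream boundary.

That leaves dosage. Arrays commonly carry tens to hundreds of copies, and expulsion frequency has a ceiling, so a mildly impaired receptor could rescue as well as the wild-type one. This would matter for a claim that one copy is sufficient, or that a rescuing variant is entirely normal. The proposed reading requires neither. It requires the wild-type construct to rescue reproducibly, with room for failure to show, and three lines about 70 points above the null baseline provide room to detect both complete and substantial partial loss of rescue.

On the supposed results, it can be concluded that the fragment supplies enough exp-1 function for the defecation study. The thirty variants should go ahead in this fragment, with any that restore expulsion described as functional at array dosage.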